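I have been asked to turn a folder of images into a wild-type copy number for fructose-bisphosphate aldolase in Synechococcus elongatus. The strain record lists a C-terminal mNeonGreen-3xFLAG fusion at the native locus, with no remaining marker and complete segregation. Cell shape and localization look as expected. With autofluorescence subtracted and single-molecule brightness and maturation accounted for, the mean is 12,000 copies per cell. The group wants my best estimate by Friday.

The largest issue is the step from tagged cells to wild type. I could report 12,000 with symmetric error bars, but that would treat the tag as equally likely to raise or lower abundance. With this organism and tag, I should expect about half the protein to be missing. Being a Calvin cycle enzyme does not exempt aldolase, and the maturation correction only accounts for molecules that exist but are dark. My central estimate has to move upward.

First, I check that the default applies. The strain is segregated and has no cassette that might brighten it. Aldolase is not Sec-exported, and neither shape nor localization is disturbed.

Next, I divide by r, the fraction of the wild-type level that the tagged strain retains. Having no measurement, I take r = 0.5, which gives 24,000 copies.

That factor comes from sparse evidence, and degradation of the fusion is only a possible explanation. I should leave room for no loss at all, as well as for a larger one.

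To firm it up, I will request about four tagged and four wild-type cultures, grown together in the same medium and light. Mass spectrometry of whole-cell lysates will give r from the aldolase peptides that both strains share. I will scale to the bulk proteome and look at any binding partners separately. They may drop too, so normal stoichiometry would not reassure me.

I also need a western blot, since cleaved fluorophore would make my starting count too high. Finally, I will look for an absolute measurement from untagged cells grown similarly and take the ratio of my estimate to it. Agreement in rank would not test the scale.

On Friday I will report roughly 24,000 copies per wild-type cell, inferred from 12,000 fusion molecules and an assumed twofold loss.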